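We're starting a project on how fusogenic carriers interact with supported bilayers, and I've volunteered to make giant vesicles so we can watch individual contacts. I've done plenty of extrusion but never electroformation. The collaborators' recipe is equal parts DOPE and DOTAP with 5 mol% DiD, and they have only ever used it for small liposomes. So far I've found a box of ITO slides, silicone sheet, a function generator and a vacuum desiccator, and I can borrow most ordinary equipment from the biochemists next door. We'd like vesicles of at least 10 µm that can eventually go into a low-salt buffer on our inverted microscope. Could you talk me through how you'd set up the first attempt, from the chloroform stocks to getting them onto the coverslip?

I'd electroform in sucrose at about 3 °C and add buffer afterward, running DOPC alongside as a control. Your mix gives essentially no giant vesicles at room temperature, probably because that much dye promotes connections between bilayers that prevent swelling. Keep 5% DiD for fusion experiments, since it contributes to fusogenicity. For imaging alone, 0.1 to 0.5% is plenty and may not need cooling.

Mix the stocks to 1 mg/mL in chloroform. Clean two slides with ethanol, then nitrogen plasma if available, find their conductive faces with a multimeter, and spread 10 µL over about 2 cm² of each using a glass syringe. Dry under vacuum for an hour in the dark. Clamp them, films inward, around a 1 mm silicone spacer, connect using conductive copper tape, chill in a borrowed fridge, and fill with cold 200 mM sucrose.

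Holding the chamber at 2 to 4 °C, apply a 10 Hz sine wave for three hours, then 3 Hz for 20 minutes. Start at 1.5 V peak to peak, checked at the slides. Expect to need more, so step upward between runs, watching size as well as yield. Harvest gently with a cut tip and use the same day.

Dilute about tenfold into low-salt buffer, osmotically matched with glucose, and allow 30 minutes for settling. Room temperature is now fine. Cationic vesicles burst on bare glass, so inspect them on a PLL-PEG-coated coverslip before trying your bilayer.

If only DOPC works, check the actual chamber temperature, then try a thinner film, then cold swelling on dried PVA. If neither works, check the contacts.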